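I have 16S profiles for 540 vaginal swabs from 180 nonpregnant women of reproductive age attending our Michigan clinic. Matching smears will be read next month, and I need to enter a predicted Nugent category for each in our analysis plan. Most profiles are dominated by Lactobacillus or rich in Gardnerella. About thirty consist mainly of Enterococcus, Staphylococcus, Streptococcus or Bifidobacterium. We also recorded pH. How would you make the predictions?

Predict from how each community subtype scores on paired smears. Above all, enter 0–3 for your Enterococcus and Staphylococcus communities. Converting taxa into points would put them at 4–6, since absent lactobacilli contribute four and cocci contribute nothing, but their slides most often read a category lower. The reason has not been tested. A few rods per field may be enough to lower the score while contributing few reads.

1. Rename your taxa to match VALENCIA's fixed reference centroids, which are the mean profiles of its subtypes. Clustering your own swabs would make the groups depend on whom you enrolled.

2. Calculate the Yue–Clayton similarity to each centroid, θ = Σpq / (Σp² + Σq² − Σpq), where p and q are sample and centroid proportions and the sums run over taxa. Take the highest, reviewing low values and close calls. If you cannot obtain centroids, group provisionally by dominant taxon.

3. Retain all five IV-C subtypes: C0 (mixed, with some Prevotella), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus). Scores across IV-C are mixed, so pooling hides the pattern.

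4. Enter low for Lactobacillus-dominated types, high for those rich in Gardnerella or BVAB1, and low for C2 and C4. Mark the remaining IV-C samples as uncertain.

5. Keep the slide readers blind to the profiles, then tabulate scores by subtype, reporting both swabs and women. Revisit discordant slides with separate rod and coccus counts before blaming either assay. State your boundaries, since some laboratories call 4–7 intermediate.

6. Treat pH as supporting evidence only. More than half of C2 and C4 samples can be expected to exceed 4.5, so that alone should not change a prediction.

The evidence for these rare subtypes supports a likeliest category, without establishing precise probabilities or vaginal health. Some slides will score higher, and next month's readings will show how well the expectation holds in your clinic.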